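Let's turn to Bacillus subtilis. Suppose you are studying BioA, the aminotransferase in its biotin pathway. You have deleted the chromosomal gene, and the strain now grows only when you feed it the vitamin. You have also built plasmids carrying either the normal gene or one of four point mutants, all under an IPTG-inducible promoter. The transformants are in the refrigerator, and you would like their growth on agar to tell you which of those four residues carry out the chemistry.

Before you reach for the IPTG, ask how much work this enzyme has to do. Biotin is needed in traces, a few hundred molecules per cell in E. coli, for instance. Fill a cell with an enzyme that barely functions, and it may still meet that quota. You would see healthy colonies and cross a catalytic residue off your list. So we judge mutants at the lowest expression that lets the wild type grow well.

First, make a defined minimal agar suited to your strain, with the plasmid's antibiotic. Any Casamino acids must be vitamin-free.

Second, divide it three ways. One batch gets no biotin, no inducer, and 0.1 units of avidin per milliliter to capture stray biotin. That batch decides the question, using only what leaks from the promoter. The next is identical but includes IPTG, to expose residual activity. The last gets biotin and no avidin, to show that the cells are alive.

Third, streak every mutant, the wild type, and the empty vector on all three.

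Fourth, read your controls. You want good wild-type growth and none from the empty vector. If the wild type needs IPTG, work upward from zero and stop at the first dose that suffices. If every mutant grows without IPTG, try a lower-copy vector and check the wild type again.

Fifth, read the mutants. One that keeps up with the wild type uninduced probably has its catalytic residues intact. One that fails on both biotin-free plates is a candidate. And one that grows only with IPTG? That is a strong candidate, because it took a heap of protein to do a tiny job. You cannot predict which mutants will be rescued, which is why you pour both plates.

Finally, purify your candidates, since unstable proteins can grow the same way. Compare them with the wild type at several dilutions, because excess enzyme can conceal a defect in a test tube too.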